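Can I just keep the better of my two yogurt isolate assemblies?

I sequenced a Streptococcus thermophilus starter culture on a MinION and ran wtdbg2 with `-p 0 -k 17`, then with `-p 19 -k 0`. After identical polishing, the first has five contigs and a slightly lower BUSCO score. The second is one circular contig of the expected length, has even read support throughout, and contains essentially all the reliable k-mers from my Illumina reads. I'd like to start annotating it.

Yes, annotate the second. A lower-scoring run deserves attention when both drafts are fragmented, because normal and homopolymer-compressed seeds can leave different genes out and stop at different places. In that case, you would compare BUSCO gene lists and consider merging.

Your chromosome is already closed, and the Illumina k-mers indicate that nothing appreciable is missing. That leaves no gap for the five contigs to span and no sequence for them to restore. Combining the assemblies would only create an opportunity for duplications or misjoins.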